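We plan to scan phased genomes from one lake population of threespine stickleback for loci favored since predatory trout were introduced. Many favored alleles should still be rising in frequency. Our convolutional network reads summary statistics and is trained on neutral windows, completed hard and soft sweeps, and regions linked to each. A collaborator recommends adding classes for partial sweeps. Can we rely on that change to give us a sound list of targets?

We will first measure how the existing network labels unfinished sweeps simulated under the lake population's history. The test set will contain 300 centered hard sweeps at each final frequency of 0.3, 0.6 and 0.9, plus fixed sweeps and neutral controls.

In simulated mosquito populations, a network trained like ours misses most partial hard sweeps, generally labeling them linked and rarely soft. The added classes recover most of them, across varied single-population histories and at little cost to the original categories. Partial soft sweeps benefit less. Findings are not uniform across laboratories, however, so a similar gain in stickleback is plausible but needs demonstrating.

If mislabeling is common, we will add partial hard, partial soft and a linked class for each. We will simulate 2,000 examples for each of the nine classes, drawing final partial-sweep frequencies from 0.20 to 0.99. Both networks will then score the same held-out simulations. We will scan the fish with the expanded network if it finds more unfinished sweeps while roughly preserving the false-positive rate and accuracy on the original five classes.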